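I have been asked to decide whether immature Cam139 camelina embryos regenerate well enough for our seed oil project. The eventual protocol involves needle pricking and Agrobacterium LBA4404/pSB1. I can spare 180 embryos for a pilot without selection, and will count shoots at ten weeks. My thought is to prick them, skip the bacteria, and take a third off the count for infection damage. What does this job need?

On reflection, my deduction points the wrong way. With this line and strain, pricking plus inoculation gives more than twice the unselected shoots of pricking alone. I could end up rejecting a perfectly usable explant.

So I need the bacteria in the pilot. I will divide the embryos between replicate pricked, inoculated dishes and pricked-only dishes, regenerate both with 150 mg/L Timentin and no hygromycin, and divide the ten-week shoot count by the starting embryos. For now I will budget about three shoots per inoculated embryo.

Is this sure to work? As a way to measure regeneration under our protocol, yes, within dish-to-dish scatter. Whether the gain comes from the bacteria or the accompanying media and handling is unsettled, but my pilot includes them all. It does not guarantee more transgenic plants. Those need a separate estimate under hygromycin, with every survivor screened, and I should expect about one per ten embryos, sometimes half that.

I will judge the explant on the inoculated dishes and size the transformation from the selected ones.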